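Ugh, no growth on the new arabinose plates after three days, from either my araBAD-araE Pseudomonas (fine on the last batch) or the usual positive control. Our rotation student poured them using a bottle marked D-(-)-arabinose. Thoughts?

That's almost certainly the wrong sugar. You need L-(+)-arabinose, the common natural form and the substrate of the AraBAD pathway. D-(-)-arabinose is its mirror image and won't support growth through those enzymes, so the plates effectively have no carbon source, which explains why your positive control failed too. It's an easy mistake, since most other sugars we use are the D form.

Your strains should be fine, and longer incubation won't help. Here's what I'd do:

1. Find a bottle marked L-(+)-arabinose, ideally the one used for the last good batch. If you're out, anyone who uses pBAD vectors is likely to have some.
2. Make a 20% (w/v) stock in water and filter sterilize it, since autoclaving it with the medium degrades some of the sugar.
3. Add it to autoclaved minimal agar cooled to about 55 °C. Use your previous concentration, or 10 to 20 mL per litre for 0.2 to 0.4%.
4. Streak both strains from freezer stocks or a healthy plate, because the cells on the failed plates have been starving for three days. Include a plate from the old batch if one is left, and expect colonies on the usual schedule.

For quicker confirmation, put washed cells into liquid minimal medium with L-arabinose, D-arabinose, glucose or no carbon. Within a day or two, only the L-arabinose and glucose tubes should be turbid.

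It's also worth pouring a couple of glucose plates from the new agar base. If the repeat fails on both sugars, check the salts, nitrogen source, magnesium and any antibiotic. If only glucose works, try another bottle of L-arabinose.

Finally, ask the student whether that bottle went into any shared stock labelled just "arabinose", since the D form won't induce pBAD either and could quietly spoil someone else's experiment. Discard the remaining plates, flag the bottle, and write the full name into the recipe.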